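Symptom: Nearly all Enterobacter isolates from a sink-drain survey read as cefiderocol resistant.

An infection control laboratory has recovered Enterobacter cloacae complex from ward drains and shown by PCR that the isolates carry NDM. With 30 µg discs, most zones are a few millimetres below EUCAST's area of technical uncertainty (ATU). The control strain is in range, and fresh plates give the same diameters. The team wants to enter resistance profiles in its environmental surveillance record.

Possible cause: Discs can overcall cefiderocol resistance in Enterobacterales with metallo-β-lactamases, including below the ATU. Disc brand, iron in the agar and minimum inhibitory concentrations (MICs) close to the breakpoint probably all contribute. Repeating the disc repeats the bias, and a passing control does not exclude it.

Remedy: Withhold the resistant label from every isolate within or below the ATU until it has a microdilution result. Prepare cefiderocol dilutions in iron-depleted, cation-adjusted Mueller-Hinton broth, add bacteria to 5 × 10⁵ CFU/mL, and leave in air for 18 ± 2 hours at 35 ± 1°C. Take the lowest concentration that reduces growth to a faint haze or a button smaller than 1 mm. Record resistance only above 2 mg/L, or your table's current limit.

Verification: The evidence mainly concerns Klebsiella, so the size of the error in drain Enterobacter is uncertain. Run both tests on your collection. Rely on small zones alone only if categories agree for at least 90% of isolates and discs call no more than 3% of MIC-susceptible isolates resistant.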